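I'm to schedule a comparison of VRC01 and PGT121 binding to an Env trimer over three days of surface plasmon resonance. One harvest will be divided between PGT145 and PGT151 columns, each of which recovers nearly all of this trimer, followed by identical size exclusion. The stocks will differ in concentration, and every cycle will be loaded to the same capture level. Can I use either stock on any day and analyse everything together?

Unequal concentration is the obvious worry, but matched capture takes care of it.

Two capture antibodies could also mean two populations, much as skinning a deer leaves one worm species on the hide and another mostly on the carcass. With Env, such sorting can shift distant epitopes in native-looking material, probably through glycans. In one clade C trimer, PGT145 selection lowers binding of exactly my two antibodies.

But a column has to leave a substantial fraction behind to change the mixture much. Both of mine recover nearly everything, so the stocks contain essentially the same population, and any shift should be small.

I'll use either stock, run both antibodies each day in alternating order, and analyse the results together, treating the days as technical repeats of one harvest.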